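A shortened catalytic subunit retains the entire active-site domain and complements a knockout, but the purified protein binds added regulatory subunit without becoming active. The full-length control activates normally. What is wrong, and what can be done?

Complementation suggests the short form works in cells, so first suspect how you prepared the complex. I'd consider these in order:

1. It needs the regulator present as it is made. A partner can act as a chaperone, covering an aggregation-prone surface. Full length may recover on mixing while a truncation binds but stays inactive, so your control can't exclude this. To check, coexpress each with the regulator, purify through the catalytic subunit's tag, gel filter, and assay at equal enzyme concentration with saturating regulator. If activity returns, the region is unnecessary for catalysis.

2. The deleted region couples binding to activation, and basal activity is enough for growth, especially with overexpression. Measure both proteins without regulator, using plenty of enzyme. Similar basal rates suggest an intact core with defective activation. Restore the region in steps of 10 to 20 residues to find the shortest responsive construct, or try adding it as a separate fragment.

3. The purified protein is damaged. Suspect this if basal activity is also lost. Compare it with full length by gel filtration, thermal melt and intact mass. If it is aggregated, unstable or clipped, express at 16 to 18 °C, purify quickly with protease inhibitors, and move the boundary outside predicted secondary structure. Remove any tag beside the new end.

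4. Binding is too weak under assay conditions. A pull-down can look positive even when little complex forms at assay concentrations. Titrate the regulator to 10 to 20 times the usual level, with a regulator-only blank. Raise the substrate separately, in case the truncation has increased Km.

5. The cell supplies something else, such as another chaperone, modification or stabilising partner. Pull the short form down from the complemented strain and assay it. If only that material works, purify from the native host.

Start coexpression now. Meanwhile, run basal rates and the regulator titration on one plate, and gel filtration the same day. Include a catalytically dead version, since contaminants can pass for activity. Then repeat the complementation at native expression, checked by western blot, with the dead version alongside to show that rescue requires catalysis at all.

If you simply need active enzyme, use full length. If you are studying regulation, a folded truncation that binds without responding even after coexpression is a useful separation-of-function mutant.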